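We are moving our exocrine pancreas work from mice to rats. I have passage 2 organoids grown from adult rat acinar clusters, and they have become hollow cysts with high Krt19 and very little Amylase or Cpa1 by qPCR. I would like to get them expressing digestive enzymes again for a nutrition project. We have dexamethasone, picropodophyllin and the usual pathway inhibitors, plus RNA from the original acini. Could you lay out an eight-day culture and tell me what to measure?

Give dexamethasone and picropodophyllin (PPP) together for the first four days, then take both away. Dexamethasone's reputation as an acinar factor makes it tempting to leave it in until harvest. In mouse organoids, however, these drugs start redifferentiation and then hinder maturation, and the strong rise in enzyme transcripts follows their removal. You will need to confirm that rat cells behave the same way.

1. Make an EGF-free base from Advanced DMEM/F12, B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. Supplement it with 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. Take particular care to include the nicotinamide.
2. On days 0 and 2, feed this base with 10 µM dexamethasone and 0.2 µM PPP.
3. On days 4 and 6, remove all the medium and feed base containing neither drug.
4. Alongside these wells, keep some in base alone and some on both drugs throughout. Collect RNA on days 0 and 4 and at the day 8 harvest.
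5. Measure Fkbp5, Tsc22d3 and Sgk1 on day 4 to confirm that the rat cells responded to the glucocorticoid.
6. Pick the schedule by day 8 Amylase and Cpa1. With ΔCt as target Ct minus reference Ct, the fold advantage of stopping is 2^(ΔCt continuous − ΔCt four-day treatment). A value above 1 favors stopping.

Do not let Krt19 or Mki67 decide the matter. Both fall whether or not you withdraw the drugs, so a culture with blunted enzyme expression can look like a success. Better supporting signs are compaction into grape-like clusters and amylase release in response to ceruletide.

Repeat the comparison with several rats, stay at early passage, and expect only partial recovery relative to your original acini. Four days is a working duration that has not been shown to be optimal.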